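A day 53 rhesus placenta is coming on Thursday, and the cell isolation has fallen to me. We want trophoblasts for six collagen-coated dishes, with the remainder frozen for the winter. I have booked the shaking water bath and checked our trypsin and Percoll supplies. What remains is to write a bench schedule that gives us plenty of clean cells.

Most people would collect three digests and stop before the stroma starts coming out. Here, that risks keeping debris and a few cells that attach and freeze badly, while the best trophoblasts go out with the tissue.

I will therefore allow 200 minutes of digestion at 37 °C. Rounds 1 and 2 take 10 minutes each without shaking, using 0.1% and 0.2% trypsin respectively. Rounds 3–8 take 30 minutes each, shaken, in 0.2%. Every collected supernatant receives serum to 10%.

Only rounds 4–8 become stock. After pelleting, filtering and 20 minutes on 30%/65% Percoll, I will wash the interface cells and plate them or freeze them in 10% DMSO.

On Friday I will co-stain early and late cultures, scoring cytokeratin 7-positive, vimentin-negative cells as a percentage of nuclei. I want at least 90%. I expect few vimentin-only cells in either, but perhaps half the early cells will carry both markers. The boundary is only loosely established, so a new trypsin lot means testing each round separately.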